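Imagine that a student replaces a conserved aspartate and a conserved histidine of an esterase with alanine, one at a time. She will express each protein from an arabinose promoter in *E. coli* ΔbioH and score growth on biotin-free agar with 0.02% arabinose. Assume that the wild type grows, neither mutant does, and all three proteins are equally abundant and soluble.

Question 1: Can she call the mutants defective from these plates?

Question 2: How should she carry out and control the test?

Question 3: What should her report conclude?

Answer 1. A hasty verdict would reject these plates merely because they contain inducer, and so throw away a sound result. Induction misleads when it lets a badly damaged enzyme support growth. That happens with the catalytic serine mutant of BioV, whose slight remaining activity rescues ΔbioH when the protein is plentiful but fails at basal expression. A mutant that grows under induction is therefore worth retesting without it. Her mutants do not grow even with induction, so there is no rescue to conceal a defect. BioV's own catalytic aspartate and histidine mutants fail under induction too. She can call both of hers defective.

Answer 2. She should follow the usual complementation procedure. First, she transforms one ΔbioH stock with the wild type, each mutant and the empty vector. Next, she streaks all four on biotin-free M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.1 U/mL avidin and 0.02% arabinose. She also streaks them on a matching plate with biotin and no avidin, where all should grow, to exclude dead cells or toxic expression. She incubates the plates together and scores them once the wild type has formed clear colonies and the vector sector is still blank. Finally, she presents the growth beside the comparison of soluble protein, which shows that neither mutant is simply missing or aggregated. She has no need to repeat the test without arabinose, as supplying less of an already inadequate enzyme would not alter the call.

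Answer 3. Each substitution abolishes complementation under conditions in which an equal amount of soluble wild-type protein supports growth. This is the behaviour expected of the acid and base of a catalytic triad, although growth alone does not assign their chemical roles. She should report both mutants as defective and both residues as required for function in this assay.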